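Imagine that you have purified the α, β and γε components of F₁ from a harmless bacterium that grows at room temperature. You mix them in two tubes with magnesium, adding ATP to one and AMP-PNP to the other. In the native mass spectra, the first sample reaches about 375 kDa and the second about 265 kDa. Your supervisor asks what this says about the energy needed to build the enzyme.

You probably want to answer that hydrolysis pays for the last step. But you changed the molecule in the binding site as well as its ability to be split. The missing 110 kDa is one αβ pair, and fitting that third pair seems to be the fussiest part of assembly. A ligand can be good enough for two pairs and still fail there.

So set up five tubes, with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Use α, β and γε at 3:3:1, with 2 mM each of nucleotide and magnesium chloride, for an hour at 4 °C. Keep those additives present during measurement, and use the same gentle settings throughout. In each spectrum, look for the mass of γε plus three pairs, making sure the ATP tube shows it.

If ADP gives that mass, ring building cannot require ATP hydrolysis. Your AMP-PNP ring either never closes or falls apart easily, so follow up by gel filtration. And please test this on your own enzyme, because the evidence is slim and different labs get different answers.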